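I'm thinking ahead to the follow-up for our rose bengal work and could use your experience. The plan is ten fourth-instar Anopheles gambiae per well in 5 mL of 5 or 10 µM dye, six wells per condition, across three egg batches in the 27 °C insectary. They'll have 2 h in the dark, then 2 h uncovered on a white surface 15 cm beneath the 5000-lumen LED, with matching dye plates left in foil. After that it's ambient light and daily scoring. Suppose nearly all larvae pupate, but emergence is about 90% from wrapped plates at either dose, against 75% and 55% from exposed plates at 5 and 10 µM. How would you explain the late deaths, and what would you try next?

What stands out is that dose matters only in the light. Could the lamp itself be stressing them? It might contribute, but both exposed groups get the same illumination, so it wouldn't explain emergence falling from 75% to 55%. If that holds across batches, I'd read this as delayed phototoxicity. Ingested rose bengal generates singlet oxygen, probably damaging the midgut and other tissues enough that larvae pupate but can't finish metamorphosis. Next I'd record whether they die as pupae or during eclosion, examine midgut integrity and lipid reserves, and follow the survivors' size and lifespan. I'd also extend the dose series down to zero to find where emergence starts to fall.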